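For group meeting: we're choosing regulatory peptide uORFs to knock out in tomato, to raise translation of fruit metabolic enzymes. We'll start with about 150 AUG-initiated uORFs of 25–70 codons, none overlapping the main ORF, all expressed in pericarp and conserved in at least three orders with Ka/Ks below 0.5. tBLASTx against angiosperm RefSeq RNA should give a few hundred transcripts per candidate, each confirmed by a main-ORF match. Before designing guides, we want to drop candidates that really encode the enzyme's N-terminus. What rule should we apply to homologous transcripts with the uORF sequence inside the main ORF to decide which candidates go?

The simplest rule would discard a candidate whenever any homologue carries its sequence inside the main ORF. That has some logic, because cutting a true N-terminus could destroy the enzyme or its targeting peptide. But we have to consider how the rule behaves across a few hundred transcripts per candidate.

Many RefSeq plant transcripts are predicted models, and an alternative splice, a sequence error or a lineage-specific loss of the stop codon can join a genuine uORF to its main ORF. If, for illustration, just one transcript in a hundred were fused, a candidate with 300 hits would have about a 95 percent chance of showing at least one. We would risk losing most of our list, especially the widely conserved candidates. A real N-terminal segment should instead be fused in most species, so the proportion is what discriminates.

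Could our existing filters make this unnecessary? Low Ka/Ks cannot, since enzyme sequence is also under purifying selection, and the absence of overlap in tomato depends on the very transcript model we are questioning. Unrelated matches to short peptides worry us much less, because every hit also needs a main-ORF match. Uneven sampling does affect the proportion, though. One species with twenty isoforms, or a heavily sequenced order such as Poales, could dominate a raw count.

We'll therefore calculate the fraction of informative transcripts fused in frame within each species, average those within orders and then across orders, and drop candidates scoring about 0.3 or more. Occasional fusions will not disqualify anything. We're confident in using a proportion, but less so in that exact cutoff, so we'll plot all 150 scores to see that it falls between the mostly separate and mostly fused groups. For retained candidates whose fusions cluster in tomato or other Solanaceae, we'll check that pericarp reads support the stop codon and intervening leader before ordering guides.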